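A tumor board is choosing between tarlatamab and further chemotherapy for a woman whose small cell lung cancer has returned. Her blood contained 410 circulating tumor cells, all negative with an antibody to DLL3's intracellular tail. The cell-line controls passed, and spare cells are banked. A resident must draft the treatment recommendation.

Question 1. What would a quick recommendation of "chemotherapy, because the target is absent" get wrong?

Tarlatamab binds outside the cell. Altered splicing might remove the stained tail epitope yet leave her tumor treatable, although evidence is sparse.

Question 2. Why are the controls insufficient?

Cell lines cannot show how her tumor splices DLL3.

Question 3. What should the resident write?

The draft should say "cytoplasmic epitope not detected" and keep tarlatamab under consideration. It should request extracellular staining and sequencing of the transcript's tail region. Surface signal with altered splicing would support a false negative.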